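Heating fermentation broth is a way to turn canadine into berberine. The canadine vanishes long before berberine finishes forming, probably because material lingers in partly oxidised forms. A chemist who follows only its disappearance overstates production.

Feeding hormone precursors to fly larvae helps locate a block in hormone synthesis. Cholesterol can coax one moult from a broadly weakened pathway, probably through leftover enzyme activity, and be mistaken for a cure. In each case, partial progress is credited as completion.

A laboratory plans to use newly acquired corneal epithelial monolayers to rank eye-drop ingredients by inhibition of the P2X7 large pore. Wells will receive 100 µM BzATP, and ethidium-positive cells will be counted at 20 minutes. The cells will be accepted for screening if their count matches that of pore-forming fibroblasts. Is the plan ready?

The acceptance rule also rests on a lesser achievement, which can occur without the greater. Ethidium entry corresponds to vanished canadine or a first moult, and passage of larger cations to the finished job. The laboratory risks ranking inhibitors of a pore that its cells never open.

The plan needs a pilot, because a corneal line can match fibroblasts for ethidium yet exclude the larger TO-PRO-3. Test each dye in both cell types with vehicle, agonist, and agonist plus selective antagonist. Record every few seconds for at least 20 minutes at 37°C and compare onsets. Accept the cells only if both dyes enter in an antagonist-sensitive way.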